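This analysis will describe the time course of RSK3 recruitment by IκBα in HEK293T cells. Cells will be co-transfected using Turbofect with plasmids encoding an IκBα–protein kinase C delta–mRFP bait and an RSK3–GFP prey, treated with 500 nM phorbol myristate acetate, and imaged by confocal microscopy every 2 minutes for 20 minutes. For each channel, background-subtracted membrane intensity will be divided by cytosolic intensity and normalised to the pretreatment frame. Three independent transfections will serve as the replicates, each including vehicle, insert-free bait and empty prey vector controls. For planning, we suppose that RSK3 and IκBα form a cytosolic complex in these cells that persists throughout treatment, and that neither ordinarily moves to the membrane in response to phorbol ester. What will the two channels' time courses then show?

Let's follow the red protein first. IκBα would stay in the cytosol on its own, but we have fused it to PKCδ, whose C1 domains bind phorbol ester in membranes. Adding 500 nM PMA therefore pulls the bait to the plasma membrane. RSK3–GFP is already bound and stays bound, so it travels with it.

Where else could our signal go? PMA can trigger IκBα phosphorylation and degradation, which could remove bait and release prey. That would have to consume much of an overexpressed fusion within 20 minutes to erase the response, and we have supposed that the complex persists. Some PKCδ can also move to nuclear or internal membranes, which may soften the late signal but should leave a clear peripheral rise.

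What gets left behind? Any RSK3–GFP in excess of bait, or bound to endogenous partners, remains in the cytosol. A large excess could mask the movement, but with co-transfection we more likely get a smaller green response. When we divide membrane by cytosol, uniform bleaching largely cancels, while cytosolic depletion amplifies the rise. Normalising starts both curves at one, but does not correct for their different mobile fractions.

Finally, what sets the clock? Binding happened before our first frame, so the timing comes from PMA entry and PKCδ translocation. We would be overreading the green curve if we took it as the rate at which RSK3 binds IκBα.

We should therefore see both channels rise from one together, over roughly the first several minutes, and then level off, with no resolvable lag at two-minute sampling and probably a lower green plateau. Vehicle stays flat in both channels, while insert-free bait or GFP-only prey gives a red rise with flat green. The curves describe recruitment of RSK3 to the membrane as part of a preformed complex, at a pace set by the PKCδ tag.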